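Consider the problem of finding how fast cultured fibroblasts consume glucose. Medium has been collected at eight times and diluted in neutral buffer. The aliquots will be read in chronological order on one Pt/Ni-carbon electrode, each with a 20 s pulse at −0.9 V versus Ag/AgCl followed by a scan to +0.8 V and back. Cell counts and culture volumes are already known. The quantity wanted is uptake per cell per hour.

Most people would read the aliquots back to back and fit concentration against time. However, the electrode loses response with use, and that loss would be counted as glucose eaten by the cells.

Protect the slope by ending every scan with 60 s at −0.2 V, unstirred, before changing the solution. Glucose reacts at NiOOH, while platinum mainly makes hydroxide. The likely foulant is gluconate bound to oxidized nickel, which a gentle negative potential would release. Holding at 0 to +0.2 V aggravates the loss, and the −0.9 V pulse alone does not prevent it.

These settings have not been widely tested. Repeat the highest standard on separate electrodes, with no hold and with holds around −0.2 V, and adopt the condition whose raw currents drift least. Check blanks and spiked medium as well.

Then run five complete cycles in fresh buffer, calibrate, and measure the aliquots within the linear range. Correct for dilution and fit the slope. If cell number and volume stay nearly constant, uptake = −slope × culture volume / cell number.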